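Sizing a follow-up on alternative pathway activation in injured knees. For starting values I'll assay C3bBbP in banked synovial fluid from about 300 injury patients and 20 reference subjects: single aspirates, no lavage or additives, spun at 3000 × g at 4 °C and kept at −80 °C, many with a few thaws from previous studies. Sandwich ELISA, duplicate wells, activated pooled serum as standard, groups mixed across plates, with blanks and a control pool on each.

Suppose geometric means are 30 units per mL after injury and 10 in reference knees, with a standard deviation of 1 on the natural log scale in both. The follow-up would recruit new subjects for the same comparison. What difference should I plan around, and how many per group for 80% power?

My starting difference is ln(30/10), or 1.10 standard deviations, so I want to know how much of that could be storage. Without EDTA, C3bBbP can form during a thaw, and the complex can also decay. But the convertase does essentially nothing at −80 °C and works slowly on ice, while synovial fluid generally has only a fraction of plasma's complement. A few cold thaws offer limited time for turnover, although hours on the bench would be different.

Any proportional change shared by both groups cancels. Injured fluid has more substrate and may have been thawed more often, so some bias is possible. Still, producing the whole gap over three thaws would take about 44% extra per thaw in injury samples alone. An illustrative 5–10% per thaw would leave a true ratio of roughly 2.3–2.6. I'd check concentration against thaw count, but I don't expect it to explain the difference.

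Sampling error looks larger, because there are only 20 reference knees. The standard error of the log difference is √(1/300 + 1/20), or 0.23, giving a 95% interval of roughly 1.9- to 4.7-fold.

I'd take threefold, or 1.10 log units, as the expected difference. At two-sided 5% significance and 80% power, 2 × 7.85/1.10² gives 13, which becomes about 15 per group with the small-sample correction and rounding up. If recruitment allows, 34 per group would cover a true difference of only twofold. I'd match the original time since injury and freeze both groups promptly in single-use aliquots.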